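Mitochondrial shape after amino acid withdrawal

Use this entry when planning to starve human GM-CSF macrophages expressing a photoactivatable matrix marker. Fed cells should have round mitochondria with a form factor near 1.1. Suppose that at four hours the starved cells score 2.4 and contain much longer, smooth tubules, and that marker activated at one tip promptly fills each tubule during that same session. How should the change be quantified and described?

1. Read this rise as elongation. An increase from a dotted baseline is ambiguous when the score stands alone, because buds and unresolved clusters raise it too. Here the dots have become longer tubules, and the spreading marker confirms their continuity at the same time point. A row of separate dots would not share it.

2. Segment fed and starved cells with the same settings, so that processing does not contribute to the difference.

3. Calculate perimeter²/(4π × area) for every object. With the shapes established, this serves as the usual measure of how much they have changed.

4. Average within each cell and then within each donor, since mitochondria from one cell are not independent replicates. Compare fed and starved values in donor pairs.

5. Place representative images and a photoactivation sequence beside the graph, so that readers can see the continuous tubules behind the numbers.

6. Proceed without extra imaging, as the session already supplies the evidence needed. State that the mitochondria elongated after four hours of amino acid withdrawal.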